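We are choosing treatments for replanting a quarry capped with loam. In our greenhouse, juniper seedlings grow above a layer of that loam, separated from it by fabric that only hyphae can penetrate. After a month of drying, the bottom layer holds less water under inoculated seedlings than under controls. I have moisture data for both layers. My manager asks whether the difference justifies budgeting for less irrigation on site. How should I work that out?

Water left behind root-excluding fabric reflects soil contact as well as fungal uptake. Loam can lose that contact while drying, so your controls may retain water that would rise freely through the quarry cap.

Your priority is to measure that obstruction without fungus. Fill replicate 5 cm rings at greenhouse bulk density, laying fabric across the centre of half. Wet them to saturation and leave the tops open. Weigh twice daily and track tensiometers placed 1.25 cm above and below centre. Readings that diverge more with fabric, at similar evaporation, indicate obstruction.

With a retention curve, translate your rooted layer's moisture into an upper sensor value. Translate the corresponding lower values back into bottom-layer moisture for both kinds of ring. Allow for scatter, layer thickness and drying speed, and note where you exceed the sensors' range.

If controls resemble the fabric rings and inoculated pots resemble the plain rings, these data do not support cutting irrigation. Additional drying would suggest a real gain. If fabric makes no difference over your moisture range, keep your original comparison. The supporting evidence covers very few soils and fungi, so any of these outcomes is possible.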